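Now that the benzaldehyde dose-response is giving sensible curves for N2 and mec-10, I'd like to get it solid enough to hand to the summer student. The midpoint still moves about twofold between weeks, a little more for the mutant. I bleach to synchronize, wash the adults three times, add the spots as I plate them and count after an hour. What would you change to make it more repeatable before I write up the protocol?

I'd first change how you handle the benzaldehyde, making fresh dilutions each day and spotting on a fixed schedule. It oxidizes in air and evaporates once spotted, so the real dose can drift with bottle age and plating speed. That said, twofold between weeks is respectable for chemotaxis, so you are tightening a working assay.

In order of priority, I'd write in these steps:

- Aliquot a fresh bottle into small, nearly full glass vials, kept tightly capped in the dark. Dilute in ethanol that morning, prewetting the tip for accuracy.
- Add worms, blot, spot 1 µl each of odor and ethanol, and close the lid, timing each plate from there. Check first whether mec-10 clumps after washing, as mec-4 does, since a late start on a fading gradient could lower its index. If so, give both strains the same wait to disperse, about 15 minutes, before spotting. Add azide about 5 minutes later, so it can't trap worms before there is any odor. If both disperse promptly, skip the wait and put the azide down beforehand.
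- Fix worm age and density, for example 72 hours after plating eggs at 20°C, with food to spare. Check that mec-10 reaches the same stage.
- Keep the time from first wash to plating at about 15 minutes, since time off food changes odor responses. Wash in small batches and use 100 to 150 worms per plate.
- Pour a measured agar volume, use plates at a fixed age, such as two days, and run them at a logged, steady temperature between 18 and 22°C.

Run both strains together every time, with three plates per dose in mixed order and the genotypes coded. Fit each day separately and report the mutant to N2 midpoint ratio over at least four days. Try this on your existing data now: if the ratio holds steady, the drift is mostly shared and already cancels.

If mec-10 remains noisier, look at how many worms stay at the origin, because touch mutants can be sluggish. Should that fraction track the midpoint, try a fixed endpoint a little over two hours for both strains. Base the index only on worms trapped at the two spots, and record the fraction trapped. Neither change replaces the wait if the worms clump.

For the handover, include a solvent-only plate and a mid-curve N2 control, with acceptable ranges set from your own runs. Have the student run alongside you twice using the same worms, which will reveal the steps you do without thinking to write them down.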